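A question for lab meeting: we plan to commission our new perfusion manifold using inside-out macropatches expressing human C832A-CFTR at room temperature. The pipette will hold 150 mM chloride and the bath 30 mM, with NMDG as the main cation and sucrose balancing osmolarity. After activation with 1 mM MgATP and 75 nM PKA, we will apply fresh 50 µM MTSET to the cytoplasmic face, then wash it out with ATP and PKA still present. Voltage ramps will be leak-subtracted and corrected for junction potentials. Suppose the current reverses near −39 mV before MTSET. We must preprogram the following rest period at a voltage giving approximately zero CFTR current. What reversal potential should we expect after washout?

With an inside-out patch, the bath is the cytoplasmic side, so 30 mM chloride inside against 150 mM outside gives a Nernst potential near −41 mV. The observed −39 mV fits a chloride-selective current once activities are allowed for. To move it, MTSET would have to change the gradient, the selectivity or the voltage reference.

The reagent first enters the bath, where 50 µM of it and its counterion are negligible beside 30 mM chloride. Some will hydrolyse, but the products are similarly dilute and leave with the wash. Some may react with PKA and reduce phosphorylation, which would change the number of open channels without changing where their current reverses.

At the patch, C832 is absent, but other native cysteines remain, so I cannot assume the channel escapes modification. Any attached groups would survive washout and might alter gating or conductance. However, added positive charge should not make an anion channel pass bulky NMDG, and chloride remains the only plentiful permeant ion. A smaller current would make leak subtraction less accurate, though the true zero would stay put.

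Downstream, the reagent and its sulfur-containing products reach the bath electrode. On bare silver chloride they could alter the surface and leave an offset that outlasts the wash, mimicking a shift in reversal. A salt bridge largely removes that route, and one is probably already fitted for work with unequal chloride.

Lastly, the number goes into the software. Since −39 mV is a corrected membrane potential, the junction correction must be applied consistently when converting it into an amplifier command.

I expect reversal to remain near −39 mV, and would program the rest period at that corrected voltage, using the same command that gave zero CFTR current before treatment. My only precaution would be to confirm that the bath reference sits behind an agar bridge. I am confident in this forecast to within a couple of millivolts.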